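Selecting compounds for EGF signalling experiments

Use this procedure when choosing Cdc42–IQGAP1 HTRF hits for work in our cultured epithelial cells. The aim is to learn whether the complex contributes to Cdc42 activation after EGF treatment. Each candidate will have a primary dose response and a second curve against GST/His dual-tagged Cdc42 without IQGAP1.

1. Hold candidates that lower the dual-tagged signal. Discarding them loses native-complex disruptors, including one known to block EGF-induced Cdc42 activation.
2. Titrate against dual-tagged Cdc42 and His-GST (100 nM each, same antibodies and buffer). Reject candidates lowering His-GST at similar doses, because that effect needs no Cdc42. Keep the others.
3. Where only dual-tagged Cdc42 falls, specificity remains open, so compare binding to GST-free Cdc42 and an unrelated protein sharing its tag and label.
4. Send selective binders, and candidates flat in both controls, to co-immunoprecipitation and then the EGF assay.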